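Lactoferrin sold as dairy powder can stop yeast growing far better than the pure, intact milk protein, even when both bind similar amounts of iron. The powder probably owes its strength to protein fragments that its label never mentions.

Likewise, one lot of the respiration inhibitor antimycin A can halt heart-derived cells that keep dividing in other lots, and nobody knows why. In both cases, something peculiar to a preparation gets credited to the named substance. Keep that in mind as we turn to your question.

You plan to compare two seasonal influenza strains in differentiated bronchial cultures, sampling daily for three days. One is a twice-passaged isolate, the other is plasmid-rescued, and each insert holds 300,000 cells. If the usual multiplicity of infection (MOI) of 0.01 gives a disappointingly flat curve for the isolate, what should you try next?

Your preparations have different origins and are matched on one number, so whatever that number misses can pass for biology. Here, titration overlooks defective particles, which compete with intact virus and probably make some passaged stocks look feeble. Unlike a chemical impurity, they compete by sharing a cell with working virus, which dilution makes rarer.

So go lower, because 0.01 isn't reliably low enough. Run both strains at 0.001, 0.01 and 0.1, meaning 300, 3,000 and 30,000 infectious units, with at least three inserts per condition from one batch. Name 0.001 as your primary comparison beforehand. If the isolate keeps pace there and lags only at higher doses, treat the deficit as a probable stock artifact.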